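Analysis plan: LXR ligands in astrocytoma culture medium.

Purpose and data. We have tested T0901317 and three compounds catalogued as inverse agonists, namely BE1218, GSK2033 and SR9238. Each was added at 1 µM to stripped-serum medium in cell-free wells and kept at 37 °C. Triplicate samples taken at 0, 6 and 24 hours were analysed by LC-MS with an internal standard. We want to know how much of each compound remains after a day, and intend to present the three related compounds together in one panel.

Grouping. Catalogue labels and chemical families become unreliable when they are used to predict whether a ligand raises or lowers a target gene, because close analogues can do opposite things in cells. Our wells contain no cells, and the endpoint is the amount of compound remaining, so transcriptional direction plays no part. The planned panel stands.

Calculation. We will divide each peak area by its internal standard, express that ratio as a percentage of the time-zero value, and plot each compound's mean and standard deviation against time.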